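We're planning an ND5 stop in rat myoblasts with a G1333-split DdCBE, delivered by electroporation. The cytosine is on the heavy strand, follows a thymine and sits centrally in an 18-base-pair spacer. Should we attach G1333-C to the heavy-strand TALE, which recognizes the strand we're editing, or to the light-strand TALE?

Those options use identical parts but mount the enzyme in opposite ways on a target with two distinct strands. Reversing a split editor can change which strand it prefers, probably because its active site ends up facing elsewhere. In mouse cells your first option is the weaker one for a central heavy-strand cytosine. I suspect the same in rat, where it could cost you a usable site.

Choose the second, with G1333-C on the TALE recognizing the strand opposite the cytosine and G1333-N on the heavy-strand TALE. The evidence comes from one mouse line, so run the reciprocal alongside and sequence sorted myoblasts after a week. If the better version makes too many edits elsewhere in the mitochondrial genome, try a 3′ ribozyme, T2A linkage or both. These can reach about background in mouse cells, but recheck both off-target and ND5 editing in yours.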